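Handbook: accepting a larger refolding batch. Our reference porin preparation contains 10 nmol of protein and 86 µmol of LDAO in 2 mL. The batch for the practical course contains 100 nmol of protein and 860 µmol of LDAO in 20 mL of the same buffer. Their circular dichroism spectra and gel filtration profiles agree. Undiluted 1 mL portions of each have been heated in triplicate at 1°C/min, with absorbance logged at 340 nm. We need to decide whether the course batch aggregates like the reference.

Increasing protein and detergent in proportion can shift an aggregation midpoint when their concentrations rise, because the detergent's protection may outweigh the extra protein. Here the volume also grew tenfold. Both cuvettes held 5 µM protein and 43 mM LDAO and were heated equally fast, so compare the curves directly.

1. Subtract the buffer and detergent blank, so that background drift does not enter the fit.
2. Confirm that every trace reaches an upper plateau, because an unfinished transition gives an unreliable midpoint.
3. Fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. This separates the midpoint Tm from the amplitude ΔA and width w.
4. Calculate the difference between the mean midpoints and its uncertainty, since individual scans vary.
5. Accept the batch if the difference lies within your usual variation between refoldings. Otherwise investigate the preparation, since the recipes give identical concentrations.
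6. File the value as an apparent aggregation midpoint together with its conditions, because irreversible clumping does not measure equilibrium stability.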